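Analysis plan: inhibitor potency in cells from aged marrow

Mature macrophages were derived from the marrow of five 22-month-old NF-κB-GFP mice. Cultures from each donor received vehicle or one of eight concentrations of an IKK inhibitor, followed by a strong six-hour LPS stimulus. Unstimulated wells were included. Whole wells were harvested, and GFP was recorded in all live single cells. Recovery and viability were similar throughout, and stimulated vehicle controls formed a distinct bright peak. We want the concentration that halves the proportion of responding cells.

The GFP+ percentage will be the primary outcome. That measure becomes unreliable when the activity of interest lies below detection, or when activation makes cells differentiate out of a marker gate, as may happen in resting aged stem cells. Here all live cells are counted without any identity gate, so responders have no gate to leave. The induced signal is also well resolved.

We will set one GFP threshold per donor from the unstimulated wells and apply it to all of that donor's samples. After averaging technical replicates, we will calculate the relative response as 100 × (P − U) / (V − U). In this formula, P is the positive percentage with inhibitor, U is the unstimulated percentage, and V is the percentage with LPS and vehicle.

A four-parameter logistic curve will be fitted against log concentration for each donor. We will inspect the residuals and read off the concentration giving a 50% relative response, provided it lies within the tested range. Potency will be reported as the geometric mean across donors with its 95% confidence interval.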